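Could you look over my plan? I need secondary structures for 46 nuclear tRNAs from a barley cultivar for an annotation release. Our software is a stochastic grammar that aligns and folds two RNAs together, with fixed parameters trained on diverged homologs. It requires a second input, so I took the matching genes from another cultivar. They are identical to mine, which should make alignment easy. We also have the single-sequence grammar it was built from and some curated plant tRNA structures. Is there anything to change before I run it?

Replace the second cultivar with homologs of about 55–80% identity, and use the single-sequence grammar for any gene that has only an identical partner.

An exact copy offers no covariation, and it can also mislead the model. Training on diverged homologs can teach a grammar that conserved positions tend to be paired. Your cultivars match everywhere, loops included, which invites extra pairs. Compared with folding alone, expect to recover the same share of true pairs while positive predictive value (PPV) drops by perhaps 7–10 percentage points. The evidence for that size is narrow, and the explanation has not been tested separately, so check your software as follows.

1. Train both grammars on the same structures, keeping your curated plant tRNAs aside for testing.

2. Fold each curated tRNA alone, with its own copy, and with a diverged homolog. Score only that tRNA's structure each time.

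3. Calculate sensitivity as correct pairs divided by reference pairs, and PPV as correct pairs divided by predicted pairs. Sensitivity divided by PPV gives predicted pairs per reference pair. If the copy raises this ratio while sensitivity holds steady, the model is overcalling. If sensitivity falls sharply, inspect the implementation.

4. From the emission parameters, calculate P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)]. A value above one suggests that matching bases encourage pairing, though transition probabilities contribute too.

5. Group the curated targets and their homologs by percent identity to see where a partner helps. Suitable partners may add around twenty points to both metrics, whereas sensitivity gains tend to vanish above 90% or below 25% identity.

Then choose partners for your 46 genes from the useful range. A cultivar that differs by a base or two is unlikely to help and may carry a similar penalty, although that is an extrapolation.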